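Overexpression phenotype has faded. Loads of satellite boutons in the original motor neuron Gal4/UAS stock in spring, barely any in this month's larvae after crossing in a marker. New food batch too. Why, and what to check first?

Most likely the marker cross reduced the transgene dose. If the original stock was homozygous, the new larvae may have only one copy each of Gal4 and UAS, or some may lack one altogether. Check the crossing scheme first, including whether you could recognize every balancer in larvae.

These are the causes I'd consider, in order:

- A transgene was halved or lost. Recombinant chromosomes can come apart in unbalanced females. Cross to UAS-GFP to test for Gal4 if you have no reporter, check the UAS construct by PCR, and rebuild over Tb or GFP balancers if needed.
- The marker is competing for Gal4. This applies if it is UAS driven, and matters most near the phenotype's threshold. Use anti-HRP or a directly expressed marker instead.
- Rearing conditions changed. Gal4 is weaker at lower temperatures, and food and crowding affect NMJ growth. Use a verified 25°C and about 30 to 50 larvae per vial.
- The genetic background changed. The cross may have introduced suppressors, or the original stock may have accumulated them. Remake the genotype from the parent lines or a backup.

The quickest way to separate these is to raise the original and marked stocks side by side on the new food, with a driver-only control, adding old food if any is still good. Stain with anti-HRP and count satellites blind at the same NMJ, such as muscle 4 in A3, in six to eight larvae per group. Include a few spring images to check that your scoring hasn't drifted.

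If only the original shows the phenotype, the cross is responsible. Staining for the overexpressed protein then separates reduced expression from suppression. If both have faded, suspect food or temperature, then stock drift.

Should you need the marked line soon, try 27 to 29°C to boost expression, with matched controls because warmth itself increases bouton number.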